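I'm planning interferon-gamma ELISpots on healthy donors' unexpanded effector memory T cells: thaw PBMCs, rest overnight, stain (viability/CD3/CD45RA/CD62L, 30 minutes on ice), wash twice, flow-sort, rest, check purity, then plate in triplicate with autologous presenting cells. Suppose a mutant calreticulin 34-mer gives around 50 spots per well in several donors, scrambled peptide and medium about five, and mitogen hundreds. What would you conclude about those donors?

Let's put the numbers side by side: 50 with peptide, five with either negative control, and hundreds with mitogen. We have about 45 extra spots to explain.

Could staining and sorting have made them? Anti-CD3 can signal, and sorting stresses cells, but labelling on ice followed by washing and resting should have little lasting effect. More decisively, every well gets the same handled cells. General activation would raise the medium and scrambled wells too, and those allow it only about five spots. Inactivation could make us undercount, but it couldn't create a tenfold peptide-dependent rise, and the mitogen shows that the cells still work.

Could we have mislabelled naive cells as memory? Thawed cells can shed CD62L, but the overnight rest allows re-expression, and CD45RA separates out naive cells independently. At worst we'd include some central memory cells. Naive precursors are also far too rare, and too slow to make interferon-gamma, to give 45 spots without expansion.

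So we'd conclude that these healthy donors carry circulating, antigen-experienced T cells in the effector memory fraction that recognise the mutant calreticulin peptide and promptly make interferon-gamma. With no expansion step, that memory was formed in the donors. What primed it remains open: past encounters with mutant cells and a cross-reactive antigen would both fit, so we wouldn't infer that they carry, or have cleared, a calreticulin-mutant clone.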